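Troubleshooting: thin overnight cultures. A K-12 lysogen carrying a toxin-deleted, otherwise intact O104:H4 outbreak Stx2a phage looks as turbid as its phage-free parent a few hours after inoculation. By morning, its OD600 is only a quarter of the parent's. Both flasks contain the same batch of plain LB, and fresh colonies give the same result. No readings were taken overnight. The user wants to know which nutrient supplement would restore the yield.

Record a complete 24-hour curve and measure phage copies per chromosome before trying supplements. A morning reading cannot distinguish poor growth from growth followed by lysis. Lysogens of this phage can double normally, then crash soon after stationary phase begins, ending at around 10-30% of parental OD. Prophage induction is the likely cause, even with nothing added.

Locate the peak and calculate the fraction lost as 1 − final/peak. Assay a phage gene and a chromosomal gene by qPCR in the exponential starter and the final whole culture. For each, take ΔCt = Ct(phage) − Ct(chromosome). Subtract the starter value from the final value to get ΔΔCt. The fold increase is 2^(−ΔΔCt).

Declining OD with a large increase, potentially thousands-fold in LB, supports induction. Viable counts across the decline can confirm cell death. To investigate metabolism, repeat both measurements in each minimal medium and look for defects that do not follow copy increases.

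The crash is unverified for toxin-deleted derivatives, so rely on your own curve. Do not generalize to all Stx2a phages, because uninduced 933W lysogens may release no detectable phage.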